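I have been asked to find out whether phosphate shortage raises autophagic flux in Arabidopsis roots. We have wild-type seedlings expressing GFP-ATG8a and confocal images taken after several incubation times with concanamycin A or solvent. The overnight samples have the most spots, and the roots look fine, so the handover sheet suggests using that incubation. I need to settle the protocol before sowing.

Every seedling in these images can make autophagosomes, so nothing tells me whether the late spots require autophagy. Prolonged treatment could put GFP into aggregates or other membranes, even in healthy roots, and I would score that as flux.

I need the same reporter in an atg5 null. I will run both genotypes through a drug and solvent time course, with and without phosphate, checking survival and loss of vacuolar acidity. At each time I will subtract the solvent mean from the drug mean. The null may start with spots, so only its change counts.

My earliest usable time is when the vacuole is impaired and the wild-type difference is reproducibly positive. I must stop before the null starts responding, or sooner if counts saturate or roots deteriorate, even if the block is still partial.

I will pick one time that fits both media and confirm there that the null's confidence interval excludes an effect big enough to alter my answer. If none fits, I will change the dose or drug. The result will be relative flux.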